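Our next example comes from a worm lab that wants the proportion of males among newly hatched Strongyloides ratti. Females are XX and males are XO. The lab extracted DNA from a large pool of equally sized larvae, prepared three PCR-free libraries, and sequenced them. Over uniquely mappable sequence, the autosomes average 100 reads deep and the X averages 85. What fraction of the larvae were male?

You would get this wrong if you recognised the species and hurried to borrow a correction. You may remember that S. ratti females can show an X:autosome ratio of roughly 0.68. Use that as your baseline here and you get minus 50% males, which is impossible.

Think about when that low baseline arises. PCR can under-represent very AT-rich fragments, and this X is about two percentage points lower in GC than the autosomes. In an amplified library, the resulting shortfall can account for an entire apparent male signal. There you must first measure the ratio b in matched females and use 2(1 − R/b).

Now look at how our libraries were made. They were PCR-free. The amplification step blamed for the loss never took place, so we go ahead with the ordinary female baseline of 1.

First, divide X depth by autosomal depth. Eighty-five over one hundred gives R = 0.85.

Second, write down what each sex contributes. Females contribute a ratio of 1 and males a ratio of one half. These larvae are the same age and size, so we assume that they supply equal amounts of DNA. For a male fraction m, that makes R = 1 − m/2.

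Third, rearrange to get m = 2(1 − R). Twice 0.15 is 0.30, so our estimate is 30% male.

Fourth, repeat the calculation for each of the three libraries and report the spread as your technical uncertainty.

Finally, do the routine coverage check. Laboratories have had mixed results on how much base composition affects depth, so look at your own data. The ratio should be similar across X scaffolds and among windows compared at the same GC content, which also helps you catch mapping or assembly trouble. Provided that it is, you report that about three larvae in ten were male.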